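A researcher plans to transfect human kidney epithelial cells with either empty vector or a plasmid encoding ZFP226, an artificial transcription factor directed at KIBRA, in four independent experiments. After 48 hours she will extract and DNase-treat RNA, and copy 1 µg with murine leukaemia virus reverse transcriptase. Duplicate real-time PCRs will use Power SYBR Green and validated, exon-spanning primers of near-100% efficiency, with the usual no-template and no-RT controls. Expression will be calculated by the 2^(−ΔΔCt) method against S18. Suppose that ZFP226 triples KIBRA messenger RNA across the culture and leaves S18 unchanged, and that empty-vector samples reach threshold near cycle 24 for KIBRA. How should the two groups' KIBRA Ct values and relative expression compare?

With amplification efficiency near 100%, the product doubles each cycle, so three times as much starting template reaches threshold earlier by log₂3, or about 1.58 cycles. Equal RNA inputs and unchanged S18 expression should give similar reference Ct values in both groups, with normalisation correcting small differences in loading. Because the tripling applies across the whole culture, no further adjustment for transfection efficiency is needed.

SYBR Green reports any double-stranded DNA, so primer dimers or off-target products could add signal and compress the apparent change. To reduce a threefold result to twofold, a constant background would have to contribute about as much signal as the genuine KIBRA product in the control samples. That is unlikely with validated primers and a target appearing near cycle 24. Dimers from such primers usually emerge, if at all, in the mid-thirties, and a ten-cycle gap corresponds roughly to a thousandth of the signal. The no-template controls would reveal them, and a routine melt curve would check for other products.

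Residual DNA could also contribute, particularly after plasmid transfection. However, the plasmid encodes the transcription factor and supplies no KIBRA template, while DNase treatment and exon-spanning primers guard against genomic amplification. The no-RT controls test this directly, so a meaningful contribution is improbable.

The ZFP226 samples should therefore reach threshold for KIBRA at about cycle 22.4, compared with about 24 for empty vector, while S18 Ct values remain the same. The ΔΔCt will be about −1.58, giving a relative expression of about 3 with ZFP226 against 1 for empty vector.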